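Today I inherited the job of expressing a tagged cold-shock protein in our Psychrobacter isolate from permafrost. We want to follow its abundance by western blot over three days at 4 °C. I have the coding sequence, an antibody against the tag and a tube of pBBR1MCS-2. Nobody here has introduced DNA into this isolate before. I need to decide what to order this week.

I need a backbone this isolate can copy. Broad host range is no guarantee, since pBBR1MCS-2 sometimes cannot replicate in Psychrobacter, however efficient the mating. It works for complementation in at least one strain, though, and labs differ, so I must check ours.

I'll request a native-replicon shuttle, or add a Psychrobacter plasmid's replication gene, promoter and origin to our vector. Before cloning, I'll mate in the empty shuttle and plain vector separately, compare transconjugants per recipient, recover intact plasmid, and score resistance after three unselected days at 4 °C.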